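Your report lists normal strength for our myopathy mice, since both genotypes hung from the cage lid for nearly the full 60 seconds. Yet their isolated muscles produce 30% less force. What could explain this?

The likeliest explanation is that the cage lid and 60 second cutoff hid a difference, and the report should have said "hang time did not differ, strength unresolved" rather than "normal strength". Healthy young mice can often hang for several minutes, and weak ones may manage a minute by keeping still, hooking their hind paws and wrapping their tails around the bars.

I would check these in order:

1. The test was too easy. Retest on wire mesh with taped edges and a 600 second limit, giving three trials at least 15 minutes apart. Mesh also offers many holds, so film and score movement, hooking and tail wrapping.
2. The mutants are lighter and have less to hold up. Compare body weights, and report weight multiplied by hang time if they differ.
3. The two assays measured different things. If the 30% refers to force per cross-sectional area, larger muscles may preserve total force. Hanging also relies heavily on the forelimbs and paw flexors, which may be less affected than an isolated EDL or soleus.

Your existing weights and absolute forces are the quickest things to look at. For the retest, score blind and use survival analysis, treating mice that reach the limit as censored.

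If mutants hold on differently, try three 60 second trials on a 3 mm rod between posts above padding, counting reaching a post as success. Having to lift the hindquarters and travel may expose weakness, though it also tests coordination.

If longer hangs still overlap, measure grip strength or, better, in vivo torque in the muscle group you tested in isolation. The current hang result gives you no reason to doubt the force deficit.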